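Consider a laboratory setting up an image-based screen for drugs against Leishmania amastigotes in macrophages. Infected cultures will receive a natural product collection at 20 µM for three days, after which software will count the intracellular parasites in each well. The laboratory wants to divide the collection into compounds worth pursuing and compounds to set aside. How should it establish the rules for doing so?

The parasites are being counted inside cells that the single test dose may itself injure. In day-8 imaging of P. vivax hypnozoites in primary human hepatocytes, counts often rebound at host-toxic doses, making active compounds look weak. That effect is known from one imaging platform, so for Leishmania it is a risk to check before adopting a simple cutoff.

Titrate a known antileishmanial into its toxic range, counting both parasites and macrophage nuclei. Include uninfected wells at the highest doses. A rebound that starts with nuclei loss means toxic wells cannot be scored as negatives. Apparent parasites in uninfected wells indicate an imaging artefact. Rebound with intact nuclei could reflect solubility, dispensing or unseen host damage, while an absence of rebound clears only the compound tested.

During screening, count nuclei in every well. Borrowing the hypnozoite threshold as a starting point, hold compounds causing about 20% or greater loss for a dilution series, whatever their parasite counts, although few may become hits. Pursue those that inhibit reproducibly at doses sparing the macrophages.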